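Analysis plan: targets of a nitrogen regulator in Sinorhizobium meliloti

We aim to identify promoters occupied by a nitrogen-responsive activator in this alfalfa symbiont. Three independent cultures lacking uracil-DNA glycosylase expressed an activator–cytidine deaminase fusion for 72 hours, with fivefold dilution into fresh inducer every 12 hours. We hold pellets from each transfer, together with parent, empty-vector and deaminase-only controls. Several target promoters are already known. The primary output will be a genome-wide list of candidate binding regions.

Variant frequencies in these pellets arise from two processes: deamination near bound sites, and the subsequent growth of the cells carrying those changes. Editing can consequently rise and then recede at all targets, even with mild dilution and constant inducer. Competition from fitter cells is the probable, but unproven, explanation. We will therefore determine the sampling time empirically instead of defaulting to 72 hours.

We will Sanger sequence strong and weak known promoters across the whole series, record the most edited base in each, and select the time at which editing is highest overall. About 24 hours is our provisional expectation, but that figure may not carry over to this host. A shared late decline will not by itself count as construct failure.

All three cultures from the selected time will be sequenced to roughly 100-fold depth. We will retain C-to-T and G-to-A variants common to them and absent from the controls, then seek motifs within 100 bases of promoter edits. Candidates will require binding assays, and frequencies will not be reported as affinities.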